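Weak magnetic heating per gram of iron is easily misread as a sign of poor nanoparticles. Yet warm citric acid, used to stabilize them, can etch much of their iron into forms that barely heat but still count in an iron assay.

Similarly, Congo red lost from a centrifuged culture is credited to binding by bacterial polysaccharide, although the antibiotic gentamicin can precipitate the dye as well. In each case, the measurement covers more than its name admits.

**Worked case**

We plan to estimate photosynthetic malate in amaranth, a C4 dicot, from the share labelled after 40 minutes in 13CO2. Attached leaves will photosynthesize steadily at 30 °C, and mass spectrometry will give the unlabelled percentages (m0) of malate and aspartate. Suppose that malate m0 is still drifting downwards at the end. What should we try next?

Waiting longer is tempting, but accumulated label records every route into a compound, and extra time lets slower routes contribute more. Grasses probably contain slowly labelled malate outside photosynthesis. If amaranth does too, it would swell the apparent C4 pool as etched iron swells particle mass. Unlike gentamicin, it cannot be left out.

Even a flat plateau would therefore be only an upper bound. Sample earlier, quenching replicates at 0, 5, 10 and 20 s. Aspartate shares malate's precursor and can serve as a clock, provided that its m0 falls in one phase towards zero, so follow it for two minutes. Regress malate m0 on aspartate m0 across the individual early samples, check linearity, and take 100 minus the intercept as the active percentage. Findings are mixed even in grasses, so compare this with the 40-minute value to learn whether amaranth shows a gap.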